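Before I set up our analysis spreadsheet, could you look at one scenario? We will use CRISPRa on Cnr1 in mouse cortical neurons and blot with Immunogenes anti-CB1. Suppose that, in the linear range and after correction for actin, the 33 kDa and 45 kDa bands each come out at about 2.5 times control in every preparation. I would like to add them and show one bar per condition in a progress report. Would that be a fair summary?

Yes, it would. Adding bands misleads when one responds and another does not. That happens with this antibody in activated cultures, where the weak 45 kDa band rises and the strong 33 kDa band has no clear response, so their sum blunts the change. Laboratories get differing results, which is why it pays to check the bands individually in your own lysates.

Your scenario already includes that check, and both bands change by the same factor. If their control signals are A and B, the activated sum is 2.5A + 2.5B, which is 2.5 times the control sum whatever share each contributes. Either band alone would give the same answer. Because the readings are in the linear range, saturation is not distorting the comparison.

In that case, use the usual calculation. Add the two background-subtracted intensities in each lane, divide by actin, and express the result relative to the mean of the control lanes. Note in the legend that the bands were summed, and show one bar per condition.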